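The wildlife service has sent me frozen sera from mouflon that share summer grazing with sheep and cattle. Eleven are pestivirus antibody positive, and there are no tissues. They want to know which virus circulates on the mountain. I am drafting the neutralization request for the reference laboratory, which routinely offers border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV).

I need to specify which CSFV strains they use. Antibodies to the CSFV-related ovine pestivirus may barely recognize genotype 1, leaving BDV looking like the culprit, although they neutralize genotype 2 well. I will request Alfort/187 alongside two genotype 2 strains from the outset, with the ovine virus if available.

From parallel endpoints, I will divide the best genotype 2 titer by the best BDV or BVDV titer. Four or more suggests a CSFV relative and warrants official exclusion of swine fever. I am extrapolating from sparse domestic sheep evidence, so I also want future carcasses sampled for sequencing.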